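At 1 µM, the inhibitor LDN-193189 shuts down a cellular signal, SMAD1/5 phosphorylation, when the growth factor BMP triggers it. When TGF-β is the trigger, some signal survives. Anyone who validates the drug with the first stimulus may underrate the pathway's importance under the second.

Omitting inducer is similarly unreliable. Genes for taking up benzoate and attaching it to coenzyme A can defeat cloning in E. coli while nominally off, probably because slight expression gradually locks away a small, vital cofactor pool. Each block is trusted beyond what has been verified.

**Exercise**

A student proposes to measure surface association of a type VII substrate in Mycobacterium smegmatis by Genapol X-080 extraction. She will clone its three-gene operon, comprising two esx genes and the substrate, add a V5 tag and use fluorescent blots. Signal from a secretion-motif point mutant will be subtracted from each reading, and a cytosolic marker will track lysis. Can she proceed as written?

**Solution**

Subtraction assumes that the disabled version contributes no real signal. Yet a block can hold in one test and fail in another with different requirements.

Her mutation is the counterpart of the drug or the missing inducer. Release into the medium resembles the fully blocked BMP response, and extractability may resemble the persistent TGF-β response. If so, she would subtract away her result. No shared mechanism is implied.

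In M. marinum, a motif mutant can be absent from the medium yet normally extractable, and deleting the accompanying esx pair is better supported. The evidence is narrow, so she must verify this in her species. She should first delete both esx genes, sparing the promoter, ribosome-binding site and tagged substrate. She can use that strain as her baseline once blots show substrate in cells, none in medium or extract, and normal extraction of an endogenous surface protein.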